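Can an experiment find something and still leave it out of the results? Researchers who map drug binding with light-triggered mimics often keep only sites where the real drug displaces its mimic. With weakly binding, fatty drugs, authentic sites can flunk, possibly because the mimic holds on more tightly. Any compulsory qualification risks excluding a whole category of true findings.

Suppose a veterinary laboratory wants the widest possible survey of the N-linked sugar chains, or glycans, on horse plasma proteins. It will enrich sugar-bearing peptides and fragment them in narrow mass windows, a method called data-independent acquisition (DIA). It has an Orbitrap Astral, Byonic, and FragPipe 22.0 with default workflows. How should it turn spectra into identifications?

The customary answer, matching against a library of earlier identifications, makes everything depend on who gets into the library. FragPipe's default glyco-N-DIA workflow in this version has its own displacement test: glycans must have an identifier in the UniMod catalogue. Any horse glycans without one would seem not to exist.

The loss can approach half of plasma identifications, and neither extra runs nor longer glycan lists cure it. Its size in horses needs checking, by comparing peptide-glycan pairs before and after a pilot export. For discovery, start by searching DIA directly in Byonic, taking precursor masses from survey scans. It should go deepest, as DIA-Umpire tends to yield a quarter as much and MSFragger's data-dependent mode almost nothing. Use 3 Th windows and a 1% false discovery rate, and inspect the fragments behind any surprising glycan.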